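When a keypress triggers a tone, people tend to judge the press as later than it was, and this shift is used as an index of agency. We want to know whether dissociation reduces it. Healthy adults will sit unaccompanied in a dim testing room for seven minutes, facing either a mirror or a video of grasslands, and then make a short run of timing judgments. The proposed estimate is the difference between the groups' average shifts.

Let D be the rise in depersonalization/derealization during an activity. As a simple approximation, write the mean shift as S = S₀ − bD, where S₀ is the undisturbed shift and b is the effect of detachment. Randomization equates S₀ on average, so:

S(control) − S(mirror) = b × [D(mirror) − D(control)].

The comparison captures the whole effect only when D(control) is zero. Yet passive nature viewing, alone in dim light, makes D positive at average and high trait dissociation. If the grasslands produce half the mirror's rise, half the gap disappears. If they match it, the gap vanishes however large b is.

We therefore need an activity that keeps D near zero in the same room, light, and time. Reading a neutral factual article appears to do so. It can still raise absorption, which must be scored separately.

Since D is a change, measure it from baseline, both after the activity and after the timing task. Since it depends on disposition, measure trait dissociation on another day and fit condition × time × trait with repeated measures. Finally, since support for reading and for the timing effect is modest, estimate D(control) at each trait level before interpreting a null.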